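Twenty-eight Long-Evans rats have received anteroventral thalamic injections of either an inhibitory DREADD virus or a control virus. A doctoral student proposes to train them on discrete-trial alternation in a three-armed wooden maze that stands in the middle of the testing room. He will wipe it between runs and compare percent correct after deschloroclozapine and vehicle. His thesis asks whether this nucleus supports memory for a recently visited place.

The inhibition is partial, and each wooden arm stays in the same place from sample to choice.

**1. Why does that combination matter?**

A weakened rat can avoid the arm whose grain or joints it just encountered, concealing its deficit. Wiping reduces only odor. Moving the arms unpredictably makes every intramaze cue unreliable, so he should plan rotated as well as standard testing from the outset.

**2. How should he run it?**

He needs a symmetrical, rotatable cross maze amid prominent landmarks, because turning his T would displace the start. Training takes about twelve standard sessions of eight trials, plus at least four drug-free rotation sessions before that condition is tested.

On a rotated trial, he blocks north, releases the rat from south, and forces it east or west for food. He lifts it out and turns the maze 90° or 180°, clockwise or counterclockwise. Angle, direction, and sample side are balanced, with no value occurring more than twice running. Using only 180° would reward returning to the same physical arm.

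He then blocks whichever arm faces north, opens both goals, and baits only the room location opposite the sample. He releases the rat from the arm now facing south and scores by room location. The delay should be near ten seconds if feasible, with delay and handling matched on standard trials.

**3. How should he test and interpret the effect?**

Both groups receive ligand and vehicle in counterbalanced order, ideally with task order counterbalanced too. He checks that baseline accuracy and running times are similar and that controls remain well above 50% with rotation. He tests virus by drug in each condition, and needs the three-way interaction with task to claim a rotation-specific deficit. Bayes factors help separate spared from inconclusive performance.

The supporting evidence is narrow, and rotation may partly act by adding difficulty. Directional cues also remain, so a deficit would not isolate landmark use.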